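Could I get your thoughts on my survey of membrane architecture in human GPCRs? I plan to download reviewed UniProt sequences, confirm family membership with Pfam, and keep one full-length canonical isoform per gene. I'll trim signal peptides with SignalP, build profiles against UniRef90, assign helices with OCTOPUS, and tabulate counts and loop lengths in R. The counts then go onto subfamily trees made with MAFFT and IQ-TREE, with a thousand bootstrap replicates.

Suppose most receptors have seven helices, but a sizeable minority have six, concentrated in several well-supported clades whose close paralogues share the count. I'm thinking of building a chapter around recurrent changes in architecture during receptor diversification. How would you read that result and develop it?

Losing a membrane helix would be a drastic change for a GPCR. The seven helices pack together to form the signalling machinery, and removing an internal one would require the downstream topology to invert or reorganize. Losing the first or last would put a terminus on the opposite side of the membrane. Repeated changes of this kind among reviewed human receptors would need strong evidence.

Fragments, alternative splicing and mistaken family membership are unlikely explanations, given the full-length canonical sequences and Pfam check. Signal peptides mistaken for helices would mostly produce counts of eight. SignalP could occasionally trim a true first helix, which would be apparent in the untrimmed sequence.

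The larger risk is that OCTOPUS predicts helices rather than observing them. Some GPCR helices, particularly the seventh, contain polar residues and helix-distorting motifs that are stabilized within the bundle. A predictor can miss such a segment, call it re-entrant, or merge two helices joined by a short loop, although findings on how common such errors are in GPCRs vary between studies. The same mistake would also corrupt the loop lengths.

Clustering on the tree offers little reassurance. Close paralogues share hydrophobicity patterns and draw on overlapping UniRef90 homologues for their profiles, so they should share prediction errors too. Bootstrap support concerns the relationships among sequences and says nothing about whether the helix counts are correct. An inherited, weakly hydrophobic helix would produce exactly the proposed pattern.

The six-helix clades are very likely to reflect systematic undercounting, so a chapter on recurrent architectural change would risk explaining an artefact. Add one check before developing it: map the untrimmed sequences and predicted helices onto experimental structures, or confident AlphaFold models where necessary, alongside seven-helix relatives. If the supposedly missing segment is present and spans the bundle, correct the count and loop lengths. Only receptors that demonstrably lack that membrane crossing should be treated as candidates for architectural change, and probably few or none will remain.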